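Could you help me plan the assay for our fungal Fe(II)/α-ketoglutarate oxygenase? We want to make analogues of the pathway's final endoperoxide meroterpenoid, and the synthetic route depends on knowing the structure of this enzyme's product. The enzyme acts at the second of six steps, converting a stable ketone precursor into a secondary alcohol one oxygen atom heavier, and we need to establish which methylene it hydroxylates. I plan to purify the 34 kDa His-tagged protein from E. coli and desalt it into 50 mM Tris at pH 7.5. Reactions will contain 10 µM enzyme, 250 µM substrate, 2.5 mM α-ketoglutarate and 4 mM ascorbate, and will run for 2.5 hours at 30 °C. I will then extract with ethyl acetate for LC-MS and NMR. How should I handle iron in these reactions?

The usual approach is to add fresh Fe(II), so the question is whether anything between purification and NMR makes that unsafe here.

The protein may emerge from affinity purification and desalting with little iron bound, and possibly some nickel or cobalt. Relying on co-purified iron therefore risks poor conversion. Full conversion requires 250 µM divided by 10 µM, or 25 turnovers per enzyme, which is modest provided the sites are loaded.

Free Fe(II) oxidises in aerated buffer at pH 7.5, and Tris offers little protection. However, the 4 mM ascorbate should help maintain the ferrous state. That combination can also generate reactive oxygen species, which might damage the enzyme or oxidise a little substrate. This argues for a moderate iron concentration, although such chemistry is unlikely to yield one dominant alcohol.

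The more serious worry would be cleavage of an endoperoxide by Fe(II), leaving a rearranged compound that could be mistaken for the enzyme's product. But the endoperoxide belongs to the pathway's final compound. This second step takes a stable ketone to a secondary alcohol with one extra oxygen, so nothing indicates a peroxide at risk in this tube.

Finally, paramagnetic iron could broaden NMR signals, but the iron salts should remain largely in the aqueous phase during ethyl acetate extraction.

The standard approach is therefore appropriate. Add ferrous ammonium sulfate to 50 µM from a freshly prepared stock in water, after the ascorbate and enzyme, then start with α-ketoglutarate and keep the mixture aerated. Include one otherwise identical reaction without enzyme to confirm that the product is enzymatic.

The expected result is a predominant product 16 Da heavier, whose hydroxylation site can be assigned by two-dimensional NMR once enough is collected. Confidence that added iron will not mislead the assignment is high, although the yield is less predictable.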